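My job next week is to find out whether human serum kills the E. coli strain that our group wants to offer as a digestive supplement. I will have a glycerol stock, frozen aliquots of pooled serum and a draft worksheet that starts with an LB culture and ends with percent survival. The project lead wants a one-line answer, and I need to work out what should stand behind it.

The worksheet's first line worries me most. If I gave it E. coli Nissle 1917, I would write "sensitive" and miss the fact that Nissle thrives in serum after growing in M9 glucose. I can't dismiss that as an oddity of flasks, because Nissle straight from the feces of mono-colonized mice also withstands serum.

So I need our strain in LB and in M9 with 0.5% glucose and 1 mM thiamine, with Nissle in both as my control. All four get 24 hours of shaking at 37 °C. I'll wash them in PBS, set them to 2 × 10⁷ cells/mL and put 25 µL into 75 µL of serum. I'll take counts at the start and after three unshaken hours at 37 °C, leaving room in my dilutions for a large increase.

If Nissle fails to flip, I'll look at the serum activity, inoculum and medium before believing any killing. Otherwise, my line will say "sensitive after both media" only if both cultures die, and "potentially serum resistant" if either survives.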